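When fresh bone marrow stromal cells, the marrow's non-blood support cells, are co-injected with tumor cells to test whether they suppress growth, adding more of them can hide the effect. In mice given B16 melanoma under the skin, one stromal cell per ten tumor cells reduces tumor growth. Equal numbers reduce it only slightly, and two stromal cells per tumor cell give growth similar to that of tumor cells alone. A design that starts with plenty of stroma, then adds more when nothing happens, can therefore move away from the working dose and wrongly conclude that the cells are inactive.

Start low instead. Mixing 10⁵ freshly isolated stromal cells with 10⁶ melanoma cells works, although it is not a known optimum. Flushed mouse marrow depleted of CD45-positive immune cells is a workable preparation, with no further purification or expansion. The suppression is partial, so expect smaller tumors rather than none. If you already have a null result at a high ratio, keep the tumor dose fixed and lower the stromal dose. Change the ratio this way because it isn't established whether the ratio or the absolute number of stromal cells is what matters.

Why suppression fades is unknown. The preparation is a mixture, and its subpopulations possibly offset one another at high doses. Alternatively, a larger mass of injected cells may help the tumor engraft and so mask suppression. Lowering the stromal dose makes sense either way.

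The low dose also suppresses B16 in mice lacking T cells and in another genetic background, and it suppresses EO771 breast tumors in the mammary gland. The weakening at higher doses, however, isn't established beyond the one melanoma setup, so neither assume it nor rule it out for other tumors, other tumor doses, cultured stromal cells or other stromal sources. If a higher dose already suppresses growth in your system, it is fine to keep it.

Results differ between labs, so check the pattern in your own system. With the tumor dose fixed, inject one stromal preparation at 0.1 and at 2 cells per tumor cell, alongside tumor-only controls, and weigh the tumors at about two weeks. Smaller tumors at 0.1 than in both other groups mean that the pattern holds for you.

By default, begin near one fresh stromal cell per ten tumor cells, and follow a null result at a high ratio by lowering the stromal dose before concluding that the cells do nothing.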